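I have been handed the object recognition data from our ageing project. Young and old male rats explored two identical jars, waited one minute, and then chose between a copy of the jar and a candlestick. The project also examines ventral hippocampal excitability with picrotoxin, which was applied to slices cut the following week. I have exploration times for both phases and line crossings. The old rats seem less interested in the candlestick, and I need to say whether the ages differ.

Most people would start by comparing discrimination indices between ages, and that is right here.

Picrotoxin made me pause. Infused into a living rat's ventral hippocampus, a supposedly subconvulsive 150 ng per side, or even 100 ng, can cause wet dog shakes in most animals and reduce sampling, without any aversive stress. Those effects would be leading explanations for a poor score. Laboratories differ on this, so anyone infusing should check their own rats. Ours had finished the task before the drug touched their tissue, so it cannot have affected their behaviour.

I will apply our usual exclusion of under 5 seconds of exploration in either phase, then compare sample times and crossings. Next I will calculate (novel − familiar)/(novel + familiar) for each rat and compare ages with an unpaired test. I will also test the age-by-object interaction on raw times, followed by each object separately.

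If the old rats sampled comparably and score lower, I will report poorer recognition. The hippocampus remains a candidate, since dorsal inactivation can impair performance even at one minute.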